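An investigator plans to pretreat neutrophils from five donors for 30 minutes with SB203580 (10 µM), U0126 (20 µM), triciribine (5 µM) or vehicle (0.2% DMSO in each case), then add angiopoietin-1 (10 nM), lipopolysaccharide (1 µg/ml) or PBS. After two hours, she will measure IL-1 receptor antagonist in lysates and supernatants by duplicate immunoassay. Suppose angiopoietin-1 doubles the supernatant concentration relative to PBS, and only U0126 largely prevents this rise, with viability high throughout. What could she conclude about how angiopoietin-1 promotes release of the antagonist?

DMSO at 0.2% is roughly 28 mM, below the percent-level concentrations usually associated with marked neutrophil effects. It is also present in every condition, so a modest baseline shift could explain neither the doubling nor its selective loss with U0126.

Supply and timing look adequate. Angiopoietin-1 at 10 nM provides 6 × 10¹² molecules per ml, roughly a million per cell at ordinary densities, so depletion is unlikely. Thirty minutes allows inhibitor entry, and kinase signalling takes minutes. Two hours, however, accommodates both export of existing antagonist and some new synthesis. If, for illustration, 10% of the total is normally outside, doubling it lowers the cellular pool by only about 11%. An apparently unchanged lysate would therefore say little about the source.

Inhibitor selectivity sets a further limit. U0126 at 20 µM should thoroughly inhibit MEK1/2 but can also affect MEK5. MEK1/2 remains the likeliest target, while high viability and the U0126 plus PBS condition address toxicity and suppression of basal release.

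She could reasonably conclude that angiopoietin-1 promotes release largely through a U0126-sensitive pathway, most probably MEK1/2–ERK1/2, with no evident requirement for p38 or Akt under these conditions. Phospho-ERK measurements and an unrelated MEK inhibitor would strengthen that assignment. A rise in the summed lysate and supernatant amounts would indicate added production, whereas a constant total with a larger extracellular share would favour release of existing stores.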